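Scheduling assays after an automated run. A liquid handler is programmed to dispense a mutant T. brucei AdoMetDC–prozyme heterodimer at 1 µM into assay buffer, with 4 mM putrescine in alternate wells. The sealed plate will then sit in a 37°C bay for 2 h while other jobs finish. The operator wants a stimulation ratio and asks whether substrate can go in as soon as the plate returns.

No fix is needed. Stimulation risks being underestimated when this enzyme is assayed just after meeting putrescine, because it reportedly gains its full stimulated activity after a warm incubation that leaves the basal rate alone. The standard precaution is 2 h at 37°C with and without 4 mM putrescine, and the stay in the bay already gives the wells exactly that.

Log the stay as the preincubation, and calculate the ratio from initial rates at a substrate concentration well below Km. Dispense substrate into both sets of wells as soon as the plate returns.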